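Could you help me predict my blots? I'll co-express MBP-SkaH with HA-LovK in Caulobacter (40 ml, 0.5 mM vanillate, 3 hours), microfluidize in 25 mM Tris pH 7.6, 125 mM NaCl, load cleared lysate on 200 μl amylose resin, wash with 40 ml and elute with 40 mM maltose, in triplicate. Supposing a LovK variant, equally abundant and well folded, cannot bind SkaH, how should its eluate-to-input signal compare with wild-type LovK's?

Amylose captures MBP-SkaH, and HA-LovK should reach the maltose eluate mainly by being bound to it. Since the variant is equally abundant and well folded, its input band should match wild type's, and the amount of bait recovered should be similar too.

The thing to weigh is whether a nonbinding variant could come through anyway. Your 40 ml wash is 200 resin volumes, which is ample to remove free protein trapped between the beads. Clearing the lysate removes large aggregates, and maltose releases MBP selectively, so most protein stuck to the matrix should stay behind. A little variant could be carried by pairing with native LovK, if it still dimerizes, but this should be minor when the induced protein is in excess. The long wash will also remove some wild-type LovK if the complex dissociates quickly, so its absolute recovery can't be predicted from these details.

For each replicate, divide the HA signal in the eluate by that in the input, using unsaturated exposures and the same loaded fractions. Confirm comparable MBP-SkaH in the eluates, and express the variant's ratio relative to wild type.

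The variant's eluate-to-input ratio should be far below wild type's, at or near background. Expect similar HA bands in both inputs and similar bait bands in both eluates, with an HA band in the wild-type eluate and a faint or absent one in the variant's.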